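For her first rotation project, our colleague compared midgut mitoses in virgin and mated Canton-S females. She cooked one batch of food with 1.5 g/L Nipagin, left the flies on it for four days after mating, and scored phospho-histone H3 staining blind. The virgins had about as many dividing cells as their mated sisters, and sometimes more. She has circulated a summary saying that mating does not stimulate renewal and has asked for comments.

Mitotic counts respond to microbes as well as to mating, and gut infection can push them up severalfold. Virgins therefore provide a resting baseline only if their surroundings leave them unstressed. Food from a single pot can diverge within days: mated females fill theirs with burrowing larvae, while virgin food may acquire microbial slime, probably because it lies undisturbed. Blind scoring cannot correct for this, because the extra divisions are real.

Her first task is to recreate the virgin housing, including crowding, temperature and the four-day stay, and examine the surface every day. Clean food together with low renewal would mean that no extra preservative is needed.

A slick or tacky film would call for a repeat with Nipagin doubled to roughly 3 g/L. Both groups must receive that food, the same amount of solvent and new vials at intervals of one or two days, or less if necessary. The dose is based on laboratory experience alone and can shift the microbiota. She should verify that the film disappears and that the flies live and lay as usual.

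Before starting, she should make slime a criterion for exclusion. She can then score each vial at transfer and list exclusions by group. Alongside timed mitotic counts, an esg-ReDDM cohort would show cumulative replacement. Healthy virgins should have few new enterocytes after one week of a renewal process lasting about four.

Keeping both groups on the original regime in parallel will make the outcome interpretable. A fall in virgin counts that uncovers a mating difference would implicate the housing. Low counts in both clean groups would direct attention to mating success, dissection time and strain. Her summary should wait for a quiet baseline, and it can deny an appreciable effect only if the mated/virgin confidence interval, calculated across vials, excludes one.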